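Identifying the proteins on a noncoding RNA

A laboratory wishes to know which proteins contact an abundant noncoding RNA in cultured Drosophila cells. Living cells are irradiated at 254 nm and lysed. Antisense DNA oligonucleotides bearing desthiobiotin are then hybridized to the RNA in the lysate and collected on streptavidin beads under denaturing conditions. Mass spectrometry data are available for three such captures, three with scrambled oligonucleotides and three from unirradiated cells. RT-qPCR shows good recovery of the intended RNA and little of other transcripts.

The order of operations determines whether an affinity tag can contribute to photochemical background. When desthiobiotin is built into a diazirine probe, it is present while the reactive species forms. Weak RNA contacts made by the tag or its linker may then be fixed permanently, obscuring the real target. Such experiments are better performed with a compact alkyne probe that receives its tag after irradiation.

In the present experiment, the light exposure ended before the tagged oligonucleotides were added. They carry no photoreactive group and find their target by base pairing. The tag therefore had no opportunity to influence which crosslinks formed, and ready-tagged oligonucleotides are entirely appropriate.

Analysis follows the standard route. Log-transform the protein intensities and compare the specific captures with each control, correcting for multiple testing. The scrambled oligonucleotides account for material that sticks to beads or DNA, while the unirradiated samples reveal proteins that survive washing without a crosslink. Retain proteins reproducibly enriched over both, and confirm the leading candidates by immunoprecipitating them and measuring the associated RNA.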